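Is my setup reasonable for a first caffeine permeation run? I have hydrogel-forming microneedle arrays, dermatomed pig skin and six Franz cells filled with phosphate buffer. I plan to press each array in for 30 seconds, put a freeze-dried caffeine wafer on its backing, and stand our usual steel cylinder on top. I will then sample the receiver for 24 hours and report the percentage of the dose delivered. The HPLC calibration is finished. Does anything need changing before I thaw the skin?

Best answer: Keep the cylinder and run it as planned. Special hardware is needed when the reservoir is a liquid that must reach the backing through whatever holds the array down. A loose permeable weight can then let the needles slip out before they swell, so that nothing is delivered, and you would clamp a rigid open grid over a thin spacer instead. Your caffeine is in a solid wafer, which passes the cylinder's load straight to the array while staying against the backing. A conventional weight suits that arrangement.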